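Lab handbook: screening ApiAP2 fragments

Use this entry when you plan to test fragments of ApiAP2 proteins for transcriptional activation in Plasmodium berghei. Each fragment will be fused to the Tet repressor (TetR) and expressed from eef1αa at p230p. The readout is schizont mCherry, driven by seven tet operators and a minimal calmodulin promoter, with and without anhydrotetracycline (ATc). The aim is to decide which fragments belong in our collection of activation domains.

1. Build a TetR-only line with your fusions. In these schizonts, TetR alone can give about as much signal as a repressible fusion. ATc releases the whole protein, so repression does not show that a fragment is active.
2. Keep locus, promoter and reporter identical, integrate single copies, and clone by limiting dilution, so that only the fragment differs.
3. Include wild-type, no-operator and constitutive reporter controls to show background, leak and a positive signal.
4. To test switching, give infected mice 0.2 mg/ml ATc in light-protected 5% sucrose water for 36 hours, keeping an untreated group. Culture with or without 1 μg/ml ATc, respectively, for 14 to 24 hours.
5. Purify schizonts on Nycodenz, stain with Hoechst 33342 for 15 minutes, and collect 10,000 events. Gate schizonts on Hoechst to compare like stages.
6. Compare untreated means with untreated TetR alone across three independent experiments. Log ties as unproven, because an active fusion could be scarcer.
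7. Add a fragment to the collection only when it significantly exceeds TetR alone.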